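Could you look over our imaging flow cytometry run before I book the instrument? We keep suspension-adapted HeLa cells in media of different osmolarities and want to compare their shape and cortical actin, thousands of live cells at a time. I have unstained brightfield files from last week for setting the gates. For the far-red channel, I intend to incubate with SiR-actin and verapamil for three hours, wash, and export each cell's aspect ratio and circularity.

Each snapshot records a living cell that has spent hours responding to both its medium and its stain. SiR-actin stabilises filaments, and with verapamil it can set HeLa cells blebbing inside an hour. Removing verapamil is insufficient protection, since longer exposures can do damage even at 100 nM.

Switch to the more loosely binding SiR-XActin, at 0.5–1 µM for two hours at 37°C. Skip both verapamil and the wash, and keep probe in the sample during acquisition. Performance on your instrument needs checking, so compare brightfield shapes with solvent-only samples at each osmolarity.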